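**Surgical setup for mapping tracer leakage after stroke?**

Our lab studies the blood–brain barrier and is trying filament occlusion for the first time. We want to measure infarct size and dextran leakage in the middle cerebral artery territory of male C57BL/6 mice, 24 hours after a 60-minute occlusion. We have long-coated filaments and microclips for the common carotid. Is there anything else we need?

**Best answer:** Skip the clips and swap the filaments. The carotid supplies the posterior cerebral artery in many of these mice, so even temporary closure can spread infarction into the hippocampus and thalamus and about double its volume. Long coatings can block that artery too. Go in through the external carotid stump with a 1.5 mm coating, keep the common carotid flowing, and tie off the pterygopalatine artery until reperfusion to reduce collateral supply. Other labs report mixed results, so confirm in a few brains that posterior sections are spared.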